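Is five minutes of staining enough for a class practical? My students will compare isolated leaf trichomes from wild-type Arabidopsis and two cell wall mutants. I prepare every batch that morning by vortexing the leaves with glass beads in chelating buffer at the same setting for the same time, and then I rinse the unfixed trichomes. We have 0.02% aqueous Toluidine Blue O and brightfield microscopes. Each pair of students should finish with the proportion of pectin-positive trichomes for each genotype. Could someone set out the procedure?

Yes, five minutes suits your preparation.

A short stain causes trouble when whole, unfixed trichomes have been released by gentle magnetic stirring. Most of those are still transparent or faint at five minutes and need about an hour to turn pink-purple, so counting early badly underestimates the positives. You vortex all your batches, however, and vortexed trichomes mostly colour within five minutes. The likely explanation is that vortexing injures the cells and lets the dye in, although that has not been proven. You have no need to fit an hour of waiting into the class.

Give the students these steps.

1. Resuspend the rinsed trichomes so that the pipette picks up a representative sample.
2. Combine 20 µL of suspension with 20 µL of your 0.02% (w/v) dye in a closed tube. The final concentration is 0.01%.
3. Leave the tube for five minutes at room temperature. Stagger the starts so that every genotype is viewed after the same interval.
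4. Mount a drop in aqueous liquid and examine it by brightfield.
5. Assign each whole trichome to one of four classes: pink-purple, blue-green, mixed or faint/unstained. Judge the entire cell, even if a broken end is darker.
6. Divide the count in each class by the total number examined, keeping the unstained cells in that total.

Both even and speckled pink-purple staining indicate acidic pectin. Tell the students to disregard clumps stuck to the outside, since these are probably pectin-rich leaf fragments. You do not need a sucrose gradient to remove them for this exercise.

The class may see no blue-green at all. That does not rule out a little lignin, and a permanganate-based lignin stain would be the way to pursue that question. For your pectin comparison, keep the vortexing identical between batches, as you already do, and run the practical as planned.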